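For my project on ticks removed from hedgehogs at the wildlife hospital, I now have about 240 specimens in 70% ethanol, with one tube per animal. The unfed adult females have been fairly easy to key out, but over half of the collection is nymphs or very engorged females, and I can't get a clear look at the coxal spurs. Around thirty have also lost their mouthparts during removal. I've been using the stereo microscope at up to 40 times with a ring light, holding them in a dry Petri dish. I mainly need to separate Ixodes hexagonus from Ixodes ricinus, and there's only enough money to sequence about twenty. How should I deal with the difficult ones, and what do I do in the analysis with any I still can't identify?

Examine them submerged in ethanol, which removes glare and stops them drying, and rely more on features that don't stretch with feeding.

1. Brush off debris and bed each tick in fine sand under 70% ethanol. Light it from the side, and tilt engorged females to see the coxae from the front.
2. Check the scutum and first tarsus, which also work without mouthparts. Female I. hexagonus have a roughly hexagonal scutum and a stepped hump near the tarsal tip, while I. ricinus have a rounder scutum, tapering tarsi and longer palps.
3. Use a nymph key, such as that in Estrada-Peña, Mihalca and Petney's Ticks of Europe and North Africa. Clear stubborn nymphs in lactic acid or 10% potassium hydroxide and view at 100 to 200 times, first saving a couple of legs in absolute ethanol for DNA.
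4. Sequence last, using 16S or COI. I'd spend about eight on checking your identifications across both species and stages, and twelve on unresolved ticks from different hedgehogs. Photograph them first.

Report the remainder as Ixodes spp. by life stage, and keep them in total burdens. Don't assign them from their tube mates, because mixed infestations occur. Give species proportions among identified ticks, then recalculate with all unknowns as each species in turn. Analyse by hedgehog, since ticks sharing a host aren't independent.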